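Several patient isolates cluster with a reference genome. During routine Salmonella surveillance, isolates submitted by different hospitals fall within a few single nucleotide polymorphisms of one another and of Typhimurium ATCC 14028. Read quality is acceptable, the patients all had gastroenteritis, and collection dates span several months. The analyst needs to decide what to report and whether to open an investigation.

The usual response is to blame a laboratory source, but this lineage also circulates in food, animals and water, with indistinguishable core genomes. Stocks themselves commonly differ by a few polymorphisms, so tightening the threshold will not help. Assess each patient separately.

1. Establish which controls every handling laboratory used, and on what dates. Contamination is unlikely without the strain and more plausible after simultaneous manual work. Recovery at independent hospitals that do not use it supports real circulation.

2. Compare whole assemblies, excluding contaminating DNA and sequencing controls. Engineered elements indicate laboratory origin. New natural plasmids or prophages favour outside circulation, but expect them in only about one field isolate in ten. Their absence is inconclusive.

3. Take histories covering food, animals, laboratory jobs, practical classes, household contacts and biological waste transport.

4. Obtain an independent culture of a fresh specimen, or failing that, reculture the original. Resequencing cannot rule out earlier contamination.

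Retain the patients as provisional cases of unresolved source unless other evidence indicates contamination. Do not declare an outbreak on similarity alone, since unrelated settings yield identical core genomes.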